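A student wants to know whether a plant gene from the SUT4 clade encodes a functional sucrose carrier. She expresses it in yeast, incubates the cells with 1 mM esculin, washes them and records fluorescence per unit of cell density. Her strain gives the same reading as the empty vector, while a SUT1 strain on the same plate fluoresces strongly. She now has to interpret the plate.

An uptake signal depends on substrate concentration, S, relative to the carrier's Km, according to v/Vmax = S/(Km + S).

**Question 1. Has she shown that the carrier is inactive?**

She has not. If its Km were 8 mM, it would be working at one ninth of capacity, which can vanish into background. SUT1 has higher affinity, so its success does not validate her negative.

**Question 2. What should she change?**

She should raise esculin to 8 mM at pH 5, which would bring that hypothetical carrier to half capacity. This suits potato SUT4, but evidence is limited and findings differ between labs. She should check 1, 2, 4 and 8 mM herself, each fully dissolved and paired with an empty-vector control.

**Question 3. How should she judge the new result?**

If uptake appears, 20 mM sucrose should lower it more than glucose or sorbitol does, though only partly. If none appears, she should test radiolabelled sucrose, remembering that the protein may reject esculin or fail to reach the cell surface.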